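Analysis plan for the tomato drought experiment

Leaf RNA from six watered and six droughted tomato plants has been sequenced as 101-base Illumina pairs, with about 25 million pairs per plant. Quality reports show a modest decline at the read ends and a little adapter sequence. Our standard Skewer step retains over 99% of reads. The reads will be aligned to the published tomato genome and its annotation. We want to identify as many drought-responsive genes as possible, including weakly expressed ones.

Keep the standard light trim and carry all surviving reads into alignment. Removing adapters and only the poorest ends preserves the counts needed to detect changes in weakly expressed genes.

Strict trimming earns its cost when transcripts are assembled de novo with SOAPdenovo-Trans, where light cleaning can roughly halve conserved gene recovery at k = 25. Here the reads are aligned to an existing genome, so no assembly graph is built. An aligner tolerates occasional mismatches, and harsher filtering would mainly reduce the number of mapped reads. Error correction makes little difference to counting and will be omitted.

Align each library with a splice-aware program such as STAR, and count read pairs per annotated gene with featureCounts, using the correct strand setting. Inspect mapping rates and a principal component plot for failed or mislabelled samples. Supply the raw counts to DESeq2, compare droughted with watered plants, and report fold changes for genes that pass a 5% false discovery rate. Apply identical processing to all twelve libraries.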